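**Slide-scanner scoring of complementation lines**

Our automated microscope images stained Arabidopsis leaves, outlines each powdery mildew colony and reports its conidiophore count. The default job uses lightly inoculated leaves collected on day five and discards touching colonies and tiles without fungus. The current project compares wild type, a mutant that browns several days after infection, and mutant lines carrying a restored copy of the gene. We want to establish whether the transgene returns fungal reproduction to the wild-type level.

1. **Inoculate all genotypes together at about 100 conidia/mm²**, verified on agar-coated coverslips. Light doses can postpone browning, making mutant and rescued plants look equally susceptible.
2. **Collect on day seven**, or about three days after lesions begin. The fungus requires living tissue, so the default harvest can come too soon to show a difference.
3. **Replace colony outlining with area sampling.** Colonies now overlap and would be rejected. Image five random 0.16 mm² tiles per leaf and divide the summed mature conidiophores by 0.8 mm².
4. Turn off tile rejection, because dropping necrotic or empty tiles overstates sporulation.
5. Scan leaves from at least ten plants per genotype and repeat the inoculation. Tiles from one plant are not independent replicates.
6. Run the default job on a parallel set at about 1 conidium/mm², since it still tests early colony development.
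7. Judge rescue only once the mutant differs from wild type. These settings are provisional, so check them by scanning 1, 20 and 100 conidia/mm² by area on days five and seven.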